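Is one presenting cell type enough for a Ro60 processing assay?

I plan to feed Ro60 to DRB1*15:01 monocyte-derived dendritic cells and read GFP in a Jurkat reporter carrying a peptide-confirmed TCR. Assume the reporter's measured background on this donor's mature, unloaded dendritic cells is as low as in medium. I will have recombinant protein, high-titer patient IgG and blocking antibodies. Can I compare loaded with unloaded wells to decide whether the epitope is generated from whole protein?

Best answer: Yes. Use the dendritic cells and make that comparison.

It becomes misleading when a reporter already fires strongly, through HLA-DR, on dendritic cells that have received nothing. That does happen with a Ro60 TCR of this restriction, and it can hide a response to loading. One would then turn to monocytes or blood mononuclear cells in the hope of a lower background. You specify a low background for your own reporter on this very donor's cells, so there is room to see a rise. Dendritic cells are also the most efficient of those three presenters.

Here is how I would run it.

1. Incubate Ro60 at 20 µg/mL with anti-Ro60 patient IgG at 200 µg/mL for an hour or longer. Immune complexes need far less antigen than free protein does.
2. Dilute the mixture tenfold into the dendritic cells during their overnight maturation, giving 2 µg/mL Ro60 and 20 µg/mL IgG.
3. Prepare parallel cells with nothing added, with an unrelated immune complex, and with Ro60 plus healthy IgG.
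4. Set up cognate peptide as the positive control, with reporter alone and an irrelevant TCR as negatives.
5. Put anti-HLA-DR or matched isotype, each at 10 µg/mL, into sets of loaded and unloaded wells.
6. Combine 50,000 reporters with 50,000 dendritic cells overnight and record the percentage of reporters that are GFP-positive.

Sort out the assay before interpreting it if either negative lights up, the peptide does nothing or the antibody fails to block. Otherwise, a blockable increase over the unloaded cells and the loading controls supports natural processing. Go ahead with dendritic cells alone and score it that way.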